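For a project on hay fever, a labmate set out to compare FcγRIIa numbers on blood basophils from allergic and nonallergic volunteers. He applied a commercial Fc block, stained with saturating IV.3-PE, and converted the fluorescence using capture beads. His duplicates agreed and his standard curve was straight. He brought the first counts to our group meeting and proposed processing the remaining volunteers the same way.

His counts probably include FcγRIIb, which is abundant on basophils and also binds saturating IV.3. His Fc block can stay if it preserves detection, but it will not prevent this. He should repeat the measurements, giving every tube 10 µg/mL unlabeled, aglycosylated 2B6 (N297Q) for about 15 minutes on ice with azide, then adding IV.3 without washing. One trial tube is insufficient because IIb varies among donors. Since laboratories report mixed findings, he should confirm that 2B6 brings B cells near background without dimming monocytes.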